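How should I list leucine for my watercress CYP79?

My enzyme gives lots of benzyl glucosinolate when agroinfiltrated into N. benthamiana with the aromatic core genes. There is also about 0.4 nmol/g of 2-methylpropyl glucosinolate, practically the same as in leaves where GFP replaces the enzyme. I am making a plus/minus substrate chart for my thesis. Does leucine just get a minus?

Write "unresolved", and print the unsubtracted amount beside the GFP value and detection limit. A busy CYP79 can wipe out the leaf's background, so your enzyme might be making that whole peak.

Also run and report CYP79A2, which uses phenylalanine but not leucine, keeping partner genes and doses identical. Suppression is thinly documented, and this tests it in your plants. If CYP79A2 is similarly active and loses the peak, yours probably reflects minor activity, which leucine-fed microsomes can verify. Try the aliphatic genes too before awarding any minus, because profiles depend on the pathway.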